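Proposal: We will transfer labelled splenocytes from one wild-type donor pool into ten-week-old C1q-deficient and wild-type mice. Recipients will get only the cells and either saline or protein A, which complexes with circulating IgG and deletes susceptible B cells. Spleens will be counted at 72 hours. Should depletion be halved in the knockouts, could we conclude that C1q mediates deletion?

Review: Most readers will ask whether knockout B cells are inherently harder to kill, but the shared donor pool disposes of that. My concern is that one lifelong deletion is assumed to change one thing. Functions depend on each other, so removing one can disturb a second, and the first is then blamed for both losses. A dispensable bacterial gene can seem essential in this way, possibly because deleting it lowers the expression of vital neighbours.

Here the second function is antibody supply. Each recipient contributes its own IgG to the active complex, and mice raised without C1q may have a pool that forms poorer complexes. That would weaken depletion and make C1q seem necessary. As written, the proposal could establish only that depletion is lower in this strain.

Please give both genotypes the same IgG before crediting C1q. Matching total serum IgG will not do, since subclasses range from ineffective to fully effective. Measure subclasses in a pre-bleed, and add protein A and saline groups of each genotype that receive 1 mg of polyclonal human IgG, from one batch, intraperitoneally 24 hours before transfer. Calculate depletion against the corresponding saline group. A surviving gap would make a direct role more plausible. If it closes, as I expect, conclude that C1q is not required when suitable IgG is available.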